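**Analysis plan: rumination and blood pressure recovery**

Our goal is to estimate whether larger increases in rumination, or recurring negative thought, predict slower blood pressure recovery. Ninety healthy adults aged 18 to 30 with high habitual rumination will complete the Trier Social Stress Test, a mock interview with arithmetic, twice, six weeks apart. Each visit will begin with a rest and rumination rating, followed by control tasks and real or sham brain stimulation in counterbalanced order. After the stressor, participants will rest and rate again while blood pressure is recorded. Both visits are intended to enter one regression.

We will base the primary regression on first visits only, adjusting for stimulation condition. In healthy young high ruminators under this procedure, reliable increases over the opening rating fall from roughly 40% of people to almost none on repetition, although heart rate still rises. A pooled slope could thus confuse differences between visits with a link to recovery.

Second visits will be assessed as follows.

1. Both rests will last 7 minutes under matched conditions. An extra rating immediately before stress will provide a second baseline.

2. For each baseline, we will calculate individual reliable change as (post − pre) / (SD × √(2 × (1 − r))), using the baseline standard deviation and scale reliability r. Denominators will not vary between visits.

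3. We will plot raw scores and tabulate, by visit, increases above 1.96, decreases below −1.96 and unchanged cases, expecting about 2.5% per tail from error. Decreases from the opening rating will not be coded as relief, because they can predate stress.

4. If the visits rise similarly, a secondary mixed model will use both and include treatment order. If scores rise only from the extra rating, we will report both versions without declaring failure, stating that no rest preceded that rating. If only second visits show no mean rise and near-chance increases from both baselines, they will stay out of the recovery model.

Power will be calculated for one visit per person, since as few as 2–5% may reliably exceed the opening rating on returning.

A collaborator asks, "Do we actually know why it fades the second time?"

The cause is unsettled. The interview may lose its novelty, or a fall after the early rating may mask a real rise. First visits are free of repetition under either explanation, so we will keep them primary and collect the extra rating at both.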